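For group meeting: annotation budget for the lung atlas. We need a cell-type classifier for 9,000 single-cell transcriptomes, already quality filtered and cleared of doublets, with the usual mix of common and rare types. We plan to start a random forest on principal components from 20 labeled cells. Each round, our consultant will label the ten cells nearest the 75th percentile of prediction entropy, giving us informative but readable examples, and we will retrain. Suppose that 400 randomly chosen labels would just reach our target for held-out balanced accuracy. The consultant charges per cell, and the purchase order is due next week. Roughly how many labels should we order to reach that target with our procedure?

The tempting estimate is that active learning halves the cost, giving about 200 labels. That depends on which cells actually reach the consultant. Doublets and poor cells have been removed, so wasting labels on unreadable profiles is a fairly small risk. The tiny starting set matters more, because 20 cells will almost certainly miss several rare types, and the forest cannot predict a class it has never seen.

Cells of those missing types can go two ways. Some resemble a labeled type and are confidently misassigned, which gives them low entropy. Others split the trees' votes and rise toward the top of the ranking. Early on, when nearly everything is uncertain, the 75th percentile may catch some of them. Once the common types are learned, however, the difficult cells should concentrate in the upper tail, while the rule always passes over roughly the 2,250 most uncertain cells. A type making up 1% of the atlas has only 90 cells and can sit entirely above that line.

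The purchased labels would then go mostly to slightly atypical members of common types that are already classified correctly. Retraining on them does little to bring the rare cells into the sampled band. Random sampling at least gives that 1% type about four labels in 400, whereas this rule could give it none. Since balanced accuracy weights all types equally, missing two of twenty would cap it at 90%.

The procedure as written will therefore probably need more than 400 labels, and it may plateau below the target, so no dependable figure exists for it. The direction is more certain than the size of the penalty. The sensible order is about 400 labels with a changed procedure: spread the starting labels across unsupervised clusters, including small ones, and then query the highest entropy cells. That may finish early, but the budget should not assume it.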